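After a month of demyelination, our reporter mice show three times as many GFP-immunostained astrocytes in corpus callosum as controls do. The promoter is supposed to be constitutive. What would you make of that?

My best bet is reactive astrogliosis, giving you both more astrocytes and more easily detected ones. A constitutive promoter doesn't guarantee equal expression in every cell state, so I wouldn't read this as threefold proliferation yet.

1. Dim cells have become countable. Reactive astrocytes enlarge and can make more reporter, while myelin loss improves antibody access. If you identify them by GFAP, that rises too. Try stronger permeabilization and a more sensitive GFP stain on controls to see whether the gap shrinks. Aldehyde fixation can also leave thin astrocytes undetected despite good antibody penetration, probably by masking GFP epitopes. To check whether that applies here, heat sections from both groups before blocking (0.1 M Tris pH 8.0, 50 mM glycine, 80 °C, 15 minutes) and compare with unheated neighbors, including reporter-negative tissue for background.

2. There really are more astrocytes. This is expected after demyelination, although proliferation alone may not explain threefold. EdU during the injury would test it, since Ki67 at one month can miss earlier division.

3. Some are other cells. Debris-laden microglia crowd these lesions and autofluoresce, so check Iba1 and a lesioned section without primary antibody, and move GFP detection to far-red.

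The quickest discriminator is to co-stain existing sections for Sox9 and GFP, with Olig2 to exclude oligodendrocyte lineage cells. More Sox9 cells with an unchanged GFP-positive fraction means a real increase. Similar numbers with a higher fraction means expression or detection changed. Measure callosal area too, since shrinkage inflates density.

If the reporter is Cre-dependent, especially with GFAP-Cre, injury may also trigger new recombination. Should staining leave it unresolved, GFP in situ hybridization will show whether the unstained astrocytes in controls transcribe the reporter.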